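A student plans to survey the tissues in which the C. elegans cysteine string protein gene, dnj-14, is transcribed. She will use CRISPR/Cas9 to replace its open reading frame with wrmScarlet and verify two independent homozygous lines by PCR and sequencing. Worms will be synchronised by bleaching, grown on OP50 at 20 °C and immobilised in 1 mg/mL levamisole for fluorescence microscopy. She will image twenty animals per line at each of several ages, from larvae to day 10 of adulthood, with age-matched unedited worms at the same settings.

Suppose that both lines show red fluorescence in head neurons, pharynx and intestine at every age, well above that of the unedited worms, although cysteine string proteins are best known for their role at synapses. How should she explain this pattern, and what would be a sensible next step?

Your student's signal starts with transcription at the native dnj-14 locus, so the first question is whether the replacement changes that. The homozygotes lack DNJ-14, and any regulatory elements within deleted introns are gone too. Either could shift expression levels, but to mislead her it would have to switch on two whole tissues in which the gene is normally silent. That is unlikely with the upstream sequence intact, and signal already present in larvae argues against a response to age-related neurodegeneration.

The transcript then yields free wrmScarlet, which has no secretion signal and should stay in the cells that made it. It can outlast transcription, so brightness in old worms need not mean continuing synthesis, but it still identifies the source tissue. At the microscope, gut autofluorescence adds to the signal, but her age-matched controls account for that, and any extra caused by the deletion is unlikely to explain bright larvae.

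She should conclude that dnj-14 is most likely transcribed in the pharynx and intestine as well as in neurons. That fits a co-chaperone with a broader role in secretion and membrane trafficking. A sensible next step is to tag the intact endogenous protein, which would confirm the pattern with the gene present and show where DNJ-14 sits within those cells.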